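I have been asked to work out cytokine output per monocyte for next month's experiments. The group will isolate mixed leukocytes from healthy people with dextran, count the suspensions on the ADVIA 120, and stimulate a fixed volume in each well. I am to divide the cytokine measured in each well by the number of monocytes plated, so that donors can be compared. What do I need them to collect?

Everything hangs on my denominator. Dextran-isolated neutrophils read low for peroxidase on this analyser, and some end up in its monocyte count. Because neutrophils greatly outnumber monocytes, even a modest share of them could swell that count badly. I would underestimate output per monocyte, and differences in misclassification could pass for differences between donors. I cannot repair this afterwards with a constant, since the share is uncertain.

The whole-blood differential will not rescue me either, because I need the mixture actually plated.

So I need a cytospin of each suspension, made at plating and stained with Pappenheim. I know that this is a practical habit with no numerical comparison behind it, but it identifies monocytes without consulting peroxidase. Several hundred cells is the minimum, and I will count well beyond that, as about a hundred monocytes still leaves roughly ten percent relative counting error.

The analyser's total remains good. I will multiply it by the plated volume and the slide's monocyte fraction, then divide each well's cytokine amount by that number.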